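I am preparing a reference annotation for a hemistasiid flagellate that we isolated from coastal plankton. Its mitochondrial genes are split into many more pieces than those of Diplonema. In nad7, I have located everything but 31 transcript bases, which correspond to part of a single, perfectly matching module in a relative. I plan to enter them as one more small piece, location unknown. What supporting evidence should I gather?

Unmatched stretches like this arise in several ways. A separate small module may have been missed, uridines may have been appended at a junction, or an adjacent module may end in a cluster of A-to-I and C-to-U edits that the aligner cannot cross. Your relative cannot settle the matter, because a gene unedited in one lineage can be both heavily edited and more fragmented in another.

Test the adjacent modules first. Working in the direction of the transcript, read 45 genomic bases onward from the upstream match and take the 45 leading into the downstream match. Compare each with its end of the gap, without insertions or deletions. Count genomic A against transcript G, and genomic C against transcript T, as compatible, but reject the reverse changes.

If the flanks fill the gap, singly or jointly, annotate longer modules with an editing cluster. Useful support includes unedited DNA reads and precursor RNAs joining the stretch to the module body and its unprocessed flank. If neither fits, search all your DNA data under the same rules, and call the stretch unassigned until its source appears.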